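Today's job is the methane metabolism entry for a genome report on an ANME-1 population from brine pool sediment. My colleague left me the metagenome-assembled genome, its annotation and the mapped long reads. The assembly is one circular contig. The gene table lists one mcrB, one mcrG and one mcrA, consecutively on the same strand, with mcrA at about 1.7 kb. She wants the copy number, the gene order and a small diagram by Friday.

I should report one full-length mcrA in an mcrBGA cluster, after the ordinary annotation checks.

An ANME-1 gene table can undercount mcrA when a draft assembly breaks inside the operon copy. The remnant beside mcrG goes uncalled, and the only listed mcrA is a separate version of about 1.4 kb, typically between XerC/XerD-type integrases. That calls for searching the raw contig end and studying the short gene's neighbors. Here the chromosome is closed, and the listed gene is full length and already follows mcrG. There is no broken operon end to investigate.

My steps are the usual ones.

1. I will confirm the three gene assignments against protein family profiles or curated ANME-1 sequences.
2. I will align the McrA protein to a full-length reference to check its start and stop and make sure it covers the expected length.
3. I will run the routine genome-wide similarity search that I use for any copy number statement, including features labeled as pseudogenes.
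4. I will view the mapped reads across the cluster, looking for even depth and continuous alignments, as I would for any locus going into a figure.
5. I will record coordinates, strand and intergenic distances, then draw the three genes to scale with their immediate neighbors.
6. I will note the assembly and annotation versions so that my colleague can cite them in the methods.

Provided those checks agree with the table, the entry will say that the genome encodes a single mcrA directly downstream of mcrB and mcrG. I will call it a predicted operon, since we have gene order but no transcript data. The statement will apply to this assembled population, and I will describe methane oxidation as a genetic potential because we have not measured activity. Nothing here calls for reassembly or extra PCR, so the files in hand should be enough for Friday.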